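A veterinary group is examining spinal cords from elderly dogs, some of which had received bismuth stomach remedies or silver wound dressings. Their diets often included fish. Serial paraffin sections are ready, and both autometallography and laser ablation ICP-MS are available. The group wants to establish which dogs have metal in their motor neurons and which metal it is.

Each measurement arises from a different share of the metal. Write an element's total as T = R + U, where R is reactive inorganic deposit and U is everything else.

Grains develop when R exceeds a tiny threshold, s. A map turns positive when T exceeds a much larger threshold, L. If U were zero, absent grains would imply T < s < L, and hence a blank map. But staining puts no bound on U, so an unstained cord can map strongly. Conversely, R > s with T < L gives grains alone.

Neither result therefore settles the other. Apply both techniques to adjacent sections from every dog, with controls, and score them independently. Calculate the misleading-negative fraction as map-only dogs divided by all unstained dogs, with a binomial interval. Rates from human brain cannot supply this number, and proving chemical form requires speciation.

It also follows that mapped silver could belong entirely to U while another metal seeds the grains. Remove silver from a neighbouring section with potassium cyanide, observing cyanide precautions, and restain. Disappearance supports silver, whereas remaining grains implicate mercury or bismuth.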